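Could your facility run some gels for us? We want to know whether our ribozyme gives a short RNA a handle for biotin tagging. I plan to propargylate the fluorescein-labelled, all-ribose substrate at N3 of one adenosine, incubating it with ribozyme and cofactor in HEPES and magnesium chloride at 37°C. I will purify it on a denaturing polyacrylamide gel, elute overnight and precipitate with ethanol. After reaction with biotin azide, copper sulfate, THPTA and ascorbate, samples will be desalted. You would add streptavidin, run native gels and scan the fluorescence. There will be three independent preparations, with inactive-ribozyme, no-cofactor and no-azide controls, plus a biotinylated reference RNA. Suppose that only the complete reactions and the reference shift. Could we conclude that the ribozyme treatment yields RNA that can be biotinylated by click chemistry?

The scanner sees fluorescein, so a shifted band tells us that something carrying the substrate's label has slowed down. We want that to mean streptavidin holding biotinylated RNA, so let us consider what else could slow it.

The substrate could remain paired with the ribozyme, which would retard it on a native gel. However, denaturing purification should separate them, and any surviving duplex would also appear without azide. Copper and ascorbate can damage or crosslink RNA, but THPTA limits this, and the no-azide sample experiences the same chemistry. That lane would also expose direct sticking of modified RNA to streptavidin. Leftover biotin azide is not fluorescent, and by occupying streptavidin it would weaken a shift rather than create one.

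Could we lose the handle along the way? Alkylation at N3 weakens the bond between adenine and its sugar, so overnight elution deserves thought. That would be a serious worry at a deoxyribose, but the ribose hydroxyl considerably slows base loss. Moreover, a departing base takes the alkyne with it, and the remaining abasic site has no ready reaction with biotin azide. We would get less shifted material, which cannot explain a false positive.

Now suppose the ribozyme installed nothing. Free cofactor should largely disappear during purification, and clicking any remainder would not attach biotin to the fluorescent strand. Uncatalysed alkylation would show up with the inactive ribozyme, while tagging of unmodified RNA would show up without cofactor. We would therefore expect either shifted controls or a shift in the reference alone, and neither matches your pattern. The gel cannot locate the modification at N3 or give an exact propargylation yield, but your conclusion requires neither.

I would go ahead as planned. If only the complete reactions and the reference shift, the risk of a misleading positive is low, and we can conclude with high confidence that ribozyme treatment yields RNA that can be biotinylated by click chemistry.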